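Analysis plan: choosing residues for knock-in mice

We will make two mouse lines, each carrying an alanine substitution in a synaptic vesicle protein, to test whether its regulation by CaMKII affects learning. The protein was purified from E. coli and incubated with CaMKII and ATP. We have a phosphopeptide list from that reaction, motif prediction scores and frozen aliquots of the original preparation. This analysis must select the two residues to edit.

Residues will be ranked by their increase over the starting material. Ranking by abundance or motif score could commit a mouse line to a site modified only in bacteria, because E. coli can phosphorylate serine, threonine and tyrosine in proteins that lack kinase domains. The frequency of this background is unknown, so we will measure it directly.

Untreated aliquots and fresh CaMKII reactions from the same preparation will be mapped together, allowing phosphate on all three residues and normalising to the amount of substrate. A phosphatase-treated aliquot will not be assumed to represent zero, since removal can be incomplete.

A residue will qualify only if its phosphorylation reproducibly appears or rises with ATP and active CaMKII. A site present beforehand remains eligible if it rises. Unchanged sites will be excluded regardless of prediction score, and regions without coverage will be recorded as unknown.

Before ordering animals, we will confirm that each substitution reduces incorporation from gamma-labelled radioactive ATP, using no-substrate, no-kinase and inactive-kinase controls. If only one residue passes, we will make one line.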